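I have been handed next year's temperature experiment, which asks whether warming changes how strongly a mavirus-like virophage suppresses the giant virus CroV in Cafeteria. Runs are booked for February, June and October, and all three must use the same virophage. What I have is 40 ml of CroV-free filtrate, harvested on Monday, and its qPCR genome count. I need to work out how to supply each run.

Most people would freeze three aliquots. But free particles reportedly lose infectivity on freezing, so I could mistake dead inoculum for weak suppression. That report lacks supporting measurements, so I will test a spare aliquot.

Meanwhile, I will add fresh filtrate, without CroV, to a host lacking inducible virophages, allow a week for integration, clone by dilution, and cryopreserve qPCR-positive clones. Before each run, I will thaw the same clone, induce with CroV, filter, and amplify once in unmodified host at multiplicities of at most 0.01 for virophage and 0.1 for CroV. I must rehearse recovery before February.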